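Seeing Cas9 cut little of its target amid sheared genomic DNA, you might blame a bad enzyme batch. Yet it cuts far more amid the same mass of plasmid. The genomic fragments probably trap more enzyme, although why remains unresolved.

Likewise, slow drug export through the transporter OCT1 need not mean a poor transporter. A second substrate, supplied outside at a seemingly harmless concentration, can hold export back, possibly by building up inside and obstructing the inner face.

In both, a rival's dose is a poor guide to how much shared machinery it takes.

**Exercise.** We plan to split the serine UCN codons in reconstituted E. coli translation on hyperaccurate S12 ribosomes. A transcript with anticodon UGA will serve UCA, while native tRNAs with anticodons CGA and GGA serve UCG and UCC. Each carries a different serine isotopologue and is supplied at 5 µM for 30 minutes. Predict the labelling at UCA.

**Solution.** Equal concentrations again conceal possibly unequal rivals. The ribosome is the shared machinery, the transcript is the intended substrate, and the native tRNAs are the competitors. Unlike decoy DNA, they are needed, so they must be balanced and cannot simply be removed.

With leucine, retained natives invade transcripts' codons, probably through advantages conferred by modifications, and an all-transcript set is cleaner. Hyperaccurate ribosomes reject third-position G:A but accept C:A (anticodon base first). We should therefore suspect that the CGA tRNA's label will contaminate UCA, although serine needs its own measurement.

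Transcribe all three and compare that set with the hybrid, using one reporter per codon. Confirm equal charged amounts, and omit free serine and its synthetase. If the suspicion is right, the intended label's share of UCA should rise in the all-transcript set.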